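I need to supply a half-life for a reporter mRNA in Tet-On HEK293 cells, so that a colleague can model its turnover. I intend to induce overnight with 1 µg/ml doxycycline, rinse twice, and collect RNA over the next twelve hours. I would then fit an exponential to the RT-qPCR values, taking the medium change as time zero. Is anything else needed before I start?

A quick fit would overestimate the half-life if transcription continued after the rinse. The curve measures decay alone only once synthesis has stopped, so I have to establish that my time zero is real.

Routine inducer doses can be enormously more than a system needs. A trypanosome VSG RNAi line responds fully to 300 pg/ml doxycycline and regrows after a pulse and wash, probably because so little drug remains. That suggests trying less here, but gives me neither a HEK293 dose nor an assurance of faster shutoff.

I will run threefold dilutions from 1 µg/ml down to about 0.1 ng/ml, plus an uninduced well, and find the lowest dose giving enough reporter to follow through several halvings. At that dose and the original one, I will compare rinsed and unrinsed wells, using short metabolic labelling to measure newly made reporter RNA.

I will fit only time points after synthesis has fallen to the uninduced level, subtract the baseline, and give my colleague ln 2 divided by that decay constant.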